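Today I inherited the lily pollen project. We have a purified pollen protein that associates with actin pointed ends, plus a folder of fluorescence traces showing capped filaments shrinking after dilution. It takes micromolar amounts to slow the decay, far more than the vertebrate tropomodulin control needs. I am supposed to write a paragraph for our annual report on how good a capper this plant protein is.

My first impulse is to write "weak," but these traces only show how well it keeps subunits from leaving. A capper can stop subunits from arriving at around a hundredth of that concentration. That behavior is known from just one family in vitro, so I have to test whether the pollen protein shares it.

I will incubate it with seeds made of 0.8 µM F-actin and 8 nM capping protein, then add 2 µM monomers, 8% pyrene-labeled, in polymerization buffer. The doses must begin at a few nanomolar. If I reuse the old micromolar series, every point could be saturated. Tropomodulin gets the same treatment.

Dividing each initial slope by the slope without test protein gives r. I will fit r = 1 − A·c/(K + c), with c the dose, A the maximal fractional inhibition and K the midpoint.

My paragraph will give the growth midpoint as an apparent dissociation constant and the shrinkage midpoint as a half-maximal inhibitory concentration, each beside tropomodulin's. An unqualified "weak" goes in only if both are high.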